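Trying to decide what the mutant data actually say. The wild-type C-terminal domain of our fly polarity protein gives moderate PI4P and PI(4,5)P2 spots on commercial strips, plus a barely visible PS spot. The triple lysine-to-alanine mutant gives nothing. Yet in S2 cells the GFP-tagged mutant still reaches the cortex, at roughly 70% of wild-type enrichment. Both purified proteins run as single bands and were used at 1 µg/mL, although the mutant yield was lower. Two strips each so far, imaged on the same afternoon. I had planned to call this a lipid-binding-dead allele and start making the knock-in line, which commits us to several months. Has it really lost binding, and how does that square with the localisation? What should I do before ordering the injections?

I wouldn't call it binding-dead yet. Strips have a detection threshold, so a modest affinity loss can erase moderate spots. The lower yield also raises the possibility of misfolding, which a single band doesn't exclude.

The localisation could reflect residual lipid binding, a cortical protein partner or oligomerisation with endogenous protein, and overexpression can mask a defect.

Before ordering, I'd spend two or three weeks on these:

1. Check folding by size exclusion and thermal shift or CD, using fresh preparations of both proteins.
2. Compare them by liposome flotation, using PC with 20% PS, with or without 5% PI4P or PI(4,5)P2, plus PC alone. Use about 1 µM protein and 150 mM salt, titrating lipid from 0.05 to 2 mM across three runs. This is the deciding experiment.
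3. Compare cortical enrichment at matched, low expression, with endogenous protein knocked down by UTR-directed RNAi. If it persists, acutely deplete PI4P and PI(4,5)P2 with rapamycin-recruited Pseudojanin to test lipid dependence.

If you repeat the strips, also try putting them straight into fresh blocker already containing the protein, since blocking first can hide weak binding. The benefit is uncertain on commercial strips, so compare both orders for both proteins, with equal probing times and exposure.

If the mutant is folded and stays at background on liposomes, go ahead, expecting that it may still reach the cortex. If binding is merely reduced, treat it as a hypomorph or test lysine-to-glutamate substitutions. If it's unstable, redesign. You can clone the guides and homology arms meanwhile.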